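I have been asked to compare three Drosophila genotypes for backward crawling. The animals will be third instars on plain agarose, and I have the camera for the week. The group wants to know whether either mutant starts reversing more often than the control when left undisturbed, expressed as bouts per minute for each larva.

My first thought is that events will be scarce, since ordinary third instars go backward for less than a hundredth of their time and mostly stop after a wave or two. If I needed consecutive cycles to work out segment phases, that would be a real obstacle, and I would tie a filament of dental floss around the thorax to bring on longer runs.

But the request is for how often an undisturbed animal reverses. The scarcity is itself the measurement. A bout of one wave counts, and a recording without any bouts is a valid zero. Tying would give me each genotype's response to a tie, which nobody has asked about.

What this job needs is enough observation time and even handling. I will use the same settling period and recording length throughout, interleave the genotypes and score the films blind. For each larva I will divide backward bouts by minutes observed, keeping all the zeros. I am going ahead with ordinary filming of untied animals.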